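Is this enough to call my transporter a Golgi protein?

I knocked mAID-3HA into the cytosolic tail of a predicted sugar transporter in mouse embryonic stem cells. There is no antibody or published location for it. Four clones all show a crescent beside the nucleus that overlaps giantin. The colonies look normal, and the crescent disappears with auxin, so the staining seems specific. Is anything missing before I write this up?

Such crescents arise both when a protein lives in the Golgi and when it gets delayed passing through. A degron can cause that delay at a tail that tolerates smaller tags, while a trickle of delivered transporter keeps colonies healthy. All four clones would share the problem.

Knock in 3HA alone at the identical site, then co-stain both lines, untreated, with organelle markers. Base your provisional assignment on the small tag, and use mAID for depletion once you have compared them. Nobody knows how common this is in mouse cells. If 3HA also marks the Golgi, confirm with another tag position.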